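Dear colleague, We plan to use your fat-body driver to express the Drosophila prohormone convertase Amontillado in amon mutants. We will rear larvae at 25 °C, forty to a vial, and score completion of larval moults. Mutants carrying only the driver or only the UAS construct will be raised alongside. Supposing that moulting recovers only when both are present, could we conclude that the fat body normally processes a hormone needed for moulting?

Driver-independent leak from the UAS construct is the standard objection, and your construct-only mutants would answer it. The harder problem is that you would be inferring where a reaction happens from where you supplied an enzyme that enters secretory vesicles. If cells release such an enzyme, it may reach precursors made by quite different cells, and an artificial source can stand in for the natural one.

The fat body secretes abundantly into the haemolymph. It might therefore supply Amontillado to precursors from neurons or endocrine cells, and send you searching for a fat-body hormone that doesn't exist.

I can only suspect this in flies. In C. elegans, convertases expressed in the intestine can correct an insulin-dependent dauer defect even when the key substrates appear to be neuronal, though cleavage outside cells is only inferred. Other labs, studying other phenotypes, get full rescue from particular neurons and none from elsewhere. Nobody knows why they differ, so moulting needs its own test.

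Your result would show that enzyme made in the fat body is sufficient at that dose. To go further, map the enzyme and its candidate substrates separately. Compare drivers for the substrate-producing cells, for other native sites, and for a tissue with no native enzyme, keeping your present controls and measuring expression in each. Then remove amon from the fat body, and separately from neuroendocrine cells, in otherwise normal larvae. Claim a normal requirement in the fat body only if removal there impairs moulting.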